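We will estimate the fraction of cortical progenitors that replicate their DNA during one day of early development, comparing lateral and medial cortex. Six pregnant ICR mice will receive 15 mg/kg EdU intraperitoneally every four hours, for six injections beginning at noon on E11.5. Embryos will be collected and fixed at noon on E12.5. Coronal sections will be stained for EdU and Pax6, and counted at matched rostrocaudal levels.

The four-hour schedule will be used as proposed. Dosing this often at E11.5–E12.5 is a serious problem when offspring must be born and reared, because most can be lost to stillbirth or abandonment. Such experiments call for four injections six hours apart. Here the embryos are fixed at E12.5, about a week before delivery, so perinatal survival places no limit on the schedule. Wider gaps would only increase the chance of missing an S phase.

For each region, the labeled fraction will be cells positive for both EdU and Pax6 divided by all Pax6-positive cells. We will calculate the lateral minus medial difference within each embryo, average it within each litter, and report the mean and confidence interval across litters. Counters will work from coded images.

EdU can still harm embryonic tissue. We will therefore record resorptions and compare embryo size, cortical thickness and cleaved caspase-3 staining with litters given vehicle on the same timetable. If these show no appreciable damage, the fractions will be interpreted as ordinary cumulative labeling indices.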